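When a protease cleaves concentrated plasma poorly, it is easy to blame excess protein. The real hindrance comes from small solutes in the plasma, possibly salts, and dialysing them away restores cleavage even at high protein loading.

Likewise, a short list of immune peptides from a mass spectrometer needn't mean that few were present. Besides losing some peptides, routine desalting passes on detergents and polymers that probably stifle ionization. Both procedures seem to be limited by what arrives with the material.

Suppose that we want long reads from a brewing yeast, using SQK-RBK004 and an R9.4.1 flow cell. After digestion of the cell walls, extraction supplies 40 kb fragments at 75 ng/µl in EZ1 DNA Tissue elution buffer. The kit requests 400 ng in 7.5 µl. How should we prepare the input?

Meeting a mass target can mean flooding a reaction with carried-over solutes, which lower its output. Here the transposase stands where the protease did, and 5.3 µl of eluate could produce a sparse library that gets blamed on the yeast.

EZ1 buffer reportedly inhibits above 2 µl, azide being a possible reason. Because the enzyme dose is fixed, less extract may serve in place of purification. Use 2 µl plus 5.5 µl of water, giving 150 ng. About 125 ng can close bacterial chromosomes, but yeast may need more. Check by running a second barcode with 400 ng, cleaned on 1× AMPure beads and eluted in water, and comparing coverage.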